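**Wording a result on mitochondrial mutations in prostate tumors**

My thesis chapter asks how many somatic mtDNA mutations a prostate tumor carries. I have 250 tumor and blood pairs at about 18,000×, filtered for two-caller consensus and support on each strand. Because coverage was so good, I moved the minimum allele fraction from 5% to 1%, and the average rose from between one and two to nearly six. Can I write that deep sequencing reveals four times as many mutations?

That sentence could present sequencing artifacts as a discovery. Your whole gain comes from 1–5%, where systematic errors can outlast all your safeguards. Coverage cannot average them away, the callers see identical reads, either strand can carry them, and blood may fall just short of the cutoff.

Split the new calls into 1–2%, 2–3% and 3–5%, and set each group's strand and trinucleotide spectrum beside that of your original calls. Leaving the control region aside, true mutations are chiefly heavy-strand C>T and light-strand T>C. The giveaway is extra T>G with a flatter strand bias. If T>G has frequency p in a group and r above 5%, artifacts account for at least roughly (p − r)/(1 − r), assuming the real spectrum stays constant.

Keep your original figure, worded as "mutations above 5% heteroplasmy", unless every added group looks like the original calls. Mention abnormal groups as unresolved, since some members may be real. How widely this artifact occurs across workflows is not well established, so run the comparison before deciding.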